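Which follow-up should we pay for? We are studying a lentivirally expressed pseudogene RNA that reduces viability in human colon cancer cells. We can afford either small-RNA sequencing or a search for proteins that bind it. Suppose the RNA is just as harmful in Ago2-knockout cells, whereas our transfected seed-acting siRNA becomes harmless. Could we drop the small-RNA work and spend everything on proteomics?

Each viability reading reflects a particular RNA, delivered a particular way, acting through whatever machinery remains. Your knockout retains the genes for three other Argonautes, and seed-based repression needs no slicing. In human colon cancer cells, expressed shRNAs remain toxic after Ago2 loss even though transfected siRNAs stop working, possibly because sustained expression lets them use those other Argonautes. Your supposed result is thus what an ordinary shRNA gives, and it cannot justify dropping the small-RNA work.

Labs differ in what they find, so check your cells before spending. Express your siRNA's guide as a hairpin from the pseudogene's backbone. Test both forms and their seed mutants in parental and knockout cells, with the pseudogene and empty vector alongside.

Let the failed rescue steer you toward proteomics only if the knockout rescues that hairpin. Expect instead that the hairpin stays toxic, and on that result keep small-RNA sequencing in contention and leave the knockout data out of the funding decision.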